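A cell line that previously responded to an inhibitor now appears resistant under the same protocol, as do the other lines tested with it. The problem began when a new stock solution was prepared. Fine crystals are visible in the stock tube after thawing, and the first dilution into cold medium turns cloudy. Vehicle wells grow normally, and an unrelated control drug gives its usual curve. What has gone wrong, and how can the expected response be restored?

The inhibitor has most likely precipitated, so the cells are getting much less than the intended dose. The crystals and cloudiness point to this, and resistance would hardly appear in every line at once.

Check the new stock's calculation, solvent and salt form against the old batch and the supplier's solubility data. It may be too concentrated, or made in DMSO that has absorbed water. Remake it in fresh anhydrous DMSO, if that is the recommended solvent, comfortably below the solubility limit. Vortex and, if stability allows, warm to 37°C or sonicate until completely clear. Store single-use aliquots and inspect each after thawing. Don't filter out crystals, since that removes drug.

Cold medium can also precipitate a good stock. Make serial dilutions in DMSO, then add each to warm, complete medium with immediate mixing, keeping final DMSO equal across wells, ideally at 0.1%. Avoid concentrated aqueous intermediates, and check the top dose under the microscope after dosing and the next day.

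To confirm the fix, run the remade stock on your sensitive line, alongside an old aliquot if any remains. If a clear stock still clouds warm medium, lower the top dose. If everything stays dissolved but activity doesn't return, check identity and concentration by LC-MS or try a new lot. Repeat any experiments that used the suspect stock.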